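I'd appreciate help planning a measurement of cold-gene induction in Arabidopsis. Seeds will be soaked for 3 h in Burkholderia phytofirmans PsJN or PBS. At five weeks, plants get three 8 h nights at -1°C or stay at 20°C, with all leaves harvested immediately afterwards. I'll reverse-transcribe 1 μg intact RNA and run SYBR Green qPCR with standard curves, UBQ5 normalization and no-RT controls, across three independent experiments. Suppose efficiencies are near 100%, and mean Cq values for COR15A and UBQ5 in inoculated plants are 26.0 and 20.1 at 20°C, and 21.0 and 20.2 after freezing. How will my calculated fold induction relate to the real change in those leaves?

Your calculation will give about 34-fold induction, and that should closely reflect the real rise in COR15A transcript in those leaves.

The difference between COR15A and UBQ5 is 5.9 cycles at 20°C and 0.8 cycles after freezing. That is a shift of 5.1 cycles, and with efficiencies near 100%, the fold change is 2^5.1.

Normalization would mislead you if freezing changed UBQ5 itself in these colonized plants, but your numbers show that it barely moves. From the same 1 μg of RNA, its Cq differs by only 0.1 cycle, or about 7%, which is within ordinary technical variation. A substantial change could only be hidden by an opposite error in RNA input or reverse transcription that recurred across your experiments. Even without normalization, the five-cycle shift in COR15A gives 32-fold.

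Calculate ΔΔCq for each of the three experiments, and convert the mean and its confidence limits to fold change. You can report roughly 34-fold induction at harvest, relative to inoculated plants kept at 20°C.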